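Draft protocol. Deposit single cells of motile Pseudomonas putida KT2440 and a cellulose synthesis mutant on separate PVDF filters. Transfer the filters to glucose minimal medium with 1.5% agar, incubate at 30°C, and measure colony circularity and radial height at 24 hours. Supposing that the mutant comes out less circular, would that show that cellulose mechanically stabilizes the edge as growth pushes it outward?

Comments. This interpretation assumes that growth alone displaces cells, although they are separated from the gel meant to anchor them. Out of contact with a restraint, self-propelled objects may rearrange themselves. E. coli K-12 does so on PVDF despite 1.5% agar beneath, forming irregular colonies. P. putida may too, in which case a difference in movement could be mistaken for a mechanical weakness.

Hard agar cannot be assumed to immobilize cells on a filter. In E. coli, a ΔfliC parent gives reproducible symmetry, but that remedy needs testing here.

1. Delete fliC, retaining the adhesin genes.
2. Image it beside the wild type at 24 hours, looking for circular outlines and profiles that agree across directions and replicates.
3. If it passes, rebuild the cellulose mutant in that background, and interpret only differences from the ΔfliC parent.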